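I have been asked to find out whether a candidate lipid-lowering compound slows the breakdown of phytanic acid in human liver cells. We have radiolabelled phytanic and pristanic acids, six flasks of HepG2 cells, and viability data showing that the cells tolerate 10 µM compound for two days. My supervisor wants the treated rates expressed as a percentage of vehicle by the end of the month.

A percentage of vehicle only means something if the vehicle cells run the pathway. That would worry me with IHH, the hepatocyte line immortalized with SV40 large T, which lacks PEX7. Its PTS2 enzymes, including phytanoyl-CoA hydroxylase, stay in the cytosol, leaving α-oxidation and plasmalogens markedly low despite normal catalase import and β-oxidation. With that line I would need to test PTS2 import separately and choose other cells for this assay.

My flasks are HepG2, though. They import PTS2 proteins and are suitable for α-oxidation, so the ordinary design will do.

1. I will seed matched cultures and give them 10 µM compound or an equal volume of vehicle for two days.
2. I will incubate one set with labelled phytanic acid and another with labelled pristanic acid, keeping within the linear range of each assay. Pristanic acid will tell me whether any effect extends to β-oxidation.
3. I will carry cell-free blanks through the same procedure, count the labelled products, and subtract the blank counts.
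4. I will convert net counts to pmol using each substrate's specific activity, then divide by hours of incubation and mg of cell protein.
5. I will calculate 100 × treated rate / vehicle rate, repeat on separate days, and report the spread along with the absolute rates.

If phytanic acid oxidation falls while pristanic acid oxidation holds, I can read that as a selective effect of the compound on phytanic acid handling. If both fall, I will consider something they share, such as uptake.

A later project on plasmalogens would call for control skin fibroblasts, since HepG2 can be very low in those lipids and our stock would need measuring first. This request does not depend on that, so I will seed the cells tomorrow.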